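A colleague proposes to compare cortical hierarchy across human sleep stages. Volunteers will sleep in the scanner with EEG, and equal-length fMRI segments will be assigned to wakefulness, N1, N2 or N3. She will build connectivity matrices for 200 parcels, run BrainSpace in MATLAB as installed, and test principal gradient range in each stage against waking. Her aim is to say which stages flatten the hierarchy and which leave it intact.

The weak point is declaring a stage intact after one pipeline. In macaque anaesthesia with around 80 regions, the installed settings yield fewer significant contrasts than a cosine kernel or a denser matrix, and light anaesthesia is among the conditions they leave undetected. That pattern has not been established for people, sleep or 200 parcels, but it is good reason to check, particularly for N1. I suggest these changes.

First, write down the primary analysis before seeing any contrasts. The defaults will do: normalized angle, 10% of connections retained and alpha 0.5.

Second, and most importantly, rerun the same matrices with cosine at 10% and with normalized angle at 50% and 90%. BrainSpace asks for sparsity, so densities of 10%, 50% and 90% are entered as 90, 50 and 10. Include both kinds of change, because in macaques density alone does not reveal narrowing under light sevoflurane.

Third, repeat the default run with alpha at 0.1 and 0.9. Those values leave the macaque conclusions as they are, but she needs to see whether sleep behaves likewise.

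Fourth, calculate maximum minus minimum of the principal gradient for every segment. For each setting, divide the stage-minus-wake difference by the standard deviation between repeat scans of the same state, within volunteers where possible. Counting significant stages is insufficient, since nearly equal effects can land on opposite sides of a threshold.

Fifth, examine head motion and whether each graph is close to splitting into pieces. Repeat the comparison in low-motion, well-connected segments. If an alternative consistently enlarges the effects there without reversing them, she should prespecify it for her next cohort. If none does, she keeps her planned analysis, claims no improvement, and says that any disputed stage depends on the pipeline.

I recommend approving the project with all six runs written into the protocol and all six reported.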